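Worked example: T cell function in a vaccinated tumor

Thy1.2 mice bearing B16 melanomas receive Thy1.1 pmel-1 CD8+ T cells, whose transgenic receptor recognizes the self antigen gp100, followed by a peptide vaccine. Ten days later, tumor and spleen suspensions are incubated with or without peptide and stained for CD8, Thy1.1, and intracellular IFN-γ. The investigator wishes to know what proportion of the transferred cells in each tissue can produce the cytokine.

A responding fraction is only as reliable as the count in its denominator. When that count comes from tetramer staining, it depends on receptor density and affinity, either of which may be low in tumors soon after vaccination against a self antigen. Cells can then escape the tetramer while still making IFN-γ under strong stimulation, and the apparent fraction is inflated.

In this experiment, however, the cells are identified by Thy1.1. An antibody finds this marker regardless of how well the T cell receptor binds, and responders and nonresponders are counted in the same tube. The ordinary calculation is therefore correct.

Gate on live Thy1.1-positive CD8+ cells, retaining those whose CD8 has dimmed during stimulation. Divide the number that are IFN-γ-positive by the number in the gate, multiply by 100, and subtract the corresponding percentage from the well without peptide. Compare tumor with spleen within each mouse. The result is the percentage of transferred cells able to make IFN-γ at the peptide dose used, and it needs no adjustment for detection.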